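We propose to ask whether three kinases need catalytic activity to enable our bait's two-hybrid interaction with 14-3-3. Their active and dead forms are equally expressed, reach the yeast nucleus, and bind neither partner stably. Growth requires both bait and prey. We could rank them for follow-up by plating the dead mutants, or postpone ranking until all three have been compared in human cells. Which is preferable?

Inferring mechanism from growth after a single disabling change is risky when something else can maintain the signal. Gently opened, non-replicating HIV particles, for instance, make DNA without their usual capsid stabiliser, possibly because residual membrane substitutes for it. The two-hybrid counterpart is a dead kinase that probably bridges the partners, hiding a real catalytic effect. Such hits must stay undetermined pending mammalian phosphorylation and binding assays.

A bridge, however, has to hold on to both proteins, and these kinases hold neither. I therefore support the first option. Plate active kinase, dead kinase and empty vector together, read loss of growth as a requirement for activity in yeast, and put those kinases first in the normal follow-up.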